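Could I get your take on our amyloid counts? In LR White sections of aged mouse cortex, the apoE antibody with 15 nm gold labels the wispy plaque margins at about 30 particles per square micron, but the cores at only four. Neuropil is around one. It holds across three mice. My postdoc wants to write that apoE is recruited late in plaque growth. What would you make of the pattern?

The margin enrichment looks real, but it doesn't establish late recruitment. I would consider three explanations, in this order.

1. Core epitopes are masked by tightly packed amyloid. Try formic acid or heated citrate retrieval on adjacent sections, with amyloid beta labeling alongside. If that also spares untreated cores, poor access is likely, and a selective rise in core apoE after retrieval would support it.
2. Core apoE is cleaved and has lost your epitope. Try an antibody against another domain.
3. Cores really contain less apoE. Mass spectrometry of microdissected cores would check this without antibodies.

Even true depletion says little about timing, which needs an age series including the earliest plaques, especially as apoE is implicated in seeding. For now, write that "apoE immunoreactivity was concentrated at plaque margins."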